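A hasty reader of leaf fluorescence could pick the wrong wheat for a hard winter. Leaves frozen and thawed in the laboratory predict plant survival poorly when freshly cold-hardened, and better when gathered in late winter, possibly because natural frosts condition their membranes. What looks like a property of the variety partly records the sample's past.

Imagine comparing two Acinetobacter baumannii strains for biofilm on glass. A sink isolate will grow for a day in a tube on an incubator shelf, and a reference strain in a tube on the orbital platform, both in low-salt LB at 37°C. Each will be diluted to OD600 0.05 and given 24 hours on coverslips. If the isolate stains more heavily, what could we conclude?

Again, the samples enter one test from different surroundings, whose effects may linger. The strains stand in for wheat varieties, and agitation for the weather. We could not call the isolate the better biofilm former, because its preparation favours it.

Static A. baumannii starters produce much more biofilm at 24 hours than shaken ones, even at identical OD, probably because chemical signals between cells accumulate in still broth. Unlike the weather, this history is ours to choose. Grow both strains without shaking for about 24 hours in matching tubes and volumes, mix only at harvest, and dilute promptly. Use at least three independent cultures of each before ranking them.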